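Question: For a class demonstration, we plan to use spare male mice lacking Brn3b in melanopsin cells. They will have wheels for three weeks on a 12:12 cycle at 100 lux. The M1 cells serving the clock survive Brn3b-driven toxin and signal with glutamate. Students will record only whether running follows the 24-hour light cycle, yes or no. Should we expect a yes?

Best answer: Yes is a prediction you shouldn't rest on toxin survival. Killing takes more than gene expression alone, so a modestly active gene can go unnoticed. Those M1 cells do express a little Brn3b, and probably just make too little toxin to die. Deleting the gene shrinks them, as it does the subtypes that have more, and the mice show less precise onsets and a greater share of daytime running.

That would matter if your students were grading the quality of the rhythm. They are asking only whether it follows the light cycle, and under your conditions these knockouts still entrain. The deficit can be fully present without changing the answer. Expect a yes, and run the demonstration as planned.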